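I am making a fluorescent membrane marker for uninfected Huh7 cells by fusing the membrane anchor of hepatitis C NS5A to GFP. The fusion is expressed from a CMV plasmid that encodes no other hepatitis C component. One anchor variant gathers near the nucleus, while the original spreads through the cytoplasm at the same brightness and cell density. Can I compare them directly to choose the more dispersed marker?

Yes, compare them directly. Equally impaired control mutants matter when a variant replicates poorly and that could explain its appearance. Your fusions never replicate, and plasmid expression is their intended use.

Transfect both in parallel, randomly select cells within the same brightness range, and measure how far the fluorescence lies from the nuclear boundary. Summarize each cell and choose the more dispersed construct. Different labs report mixed NS5A patterns across expression systems, so confirm your choice in independent transfections with the vector you will actually use.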